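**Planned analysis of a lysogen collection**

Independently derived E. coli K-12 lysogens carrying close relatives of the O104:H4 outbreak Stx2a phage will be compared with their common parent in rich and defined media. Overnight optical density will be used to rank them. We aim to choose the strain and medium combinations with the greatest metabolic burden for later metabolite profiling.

Ranking will follow inspection of triplicate 24-hour curves, because some lysogens of this kind grow normally in LB before dropping to around 10–30% of parental OD. That crash, likely caused by prophage induction, would be mistaken for a heavy burden.

For each medium, we will exclude endpoints where only the lysogen falls from its peak, and compare stx2a-to-gapA ratios between exponential starters and final cultures by qPCR. We will select for profiling the low, stable yields whose ratios stay level or fail to track the shortfall across media.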